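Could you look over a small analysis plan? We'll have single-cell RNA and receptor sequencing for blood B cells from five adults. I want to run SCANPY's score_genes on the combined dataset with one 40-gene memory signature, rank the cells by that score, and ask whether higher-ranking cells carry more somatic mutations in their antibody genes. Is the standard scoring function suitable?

Most people would reach for score_genes first, and here that is right. Trouble arises when different signatures compete to label related states, because each list has its own offset and one can win everywhere. Adjusted Neighborhood Scoring addresses that by matching controls to each marker's expression. You have a single signature scored across all cells together, and a shared offset leaves their order unchanged. Run score_genes on the combined log-normalized data as planned, then calculate the rank correlation with mutation frequency within each donor.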